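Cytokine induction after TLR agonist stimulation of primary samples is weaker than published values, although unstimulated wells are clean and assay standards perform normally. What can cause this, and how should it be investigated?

The likeliest cause is sample handling, since normal standards largely clear the detection step. Overnight storage, chilling blood and cryopreservation can all blunt responses, especially IFN-α. Use heparinized blood, because EDTA suppresses stimulation, keep it at room temperature, and start within four hours. For thawed PBMCs, aim for viability above 85% and rest them for one to two hours.

Next comes the agonist, whose potency varies with lot, storage and formulation. Try a fresh aliquot, and check that it matches the paper: ultrapure LPS can be weaker than standard preparations, CpG-B induces little IFN-α, and RNA agonists generally need a delivery reagent.

Culture conditions come third. Start with 200,000 PBMCs in 200 µL with 10% serum, and collect at 4 to 6 hours for TNF or 18 to 24 hours for IL-6 and IFN-α. Match the paper's sample type too, since oligonucleotides such as CpG-C may induce little interferon in short cultures of citrated whole blood. This varies between labs, so if it fits your setup, check blood against PBMCs from the same donors, with R848 as a positive control.

To separate these, compare fresh and routinely handled cells from the same two or three healthy donors, using old and new agonist at three doses around 10 ng/mL LPS or 1 µg/mL R848. Rescue by fresh cells implicates handling, while rescue by new agonist implicates the stock. If neither helps, try another serum lot and check spike recovery in your supernatant.

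If responses remain modest but reproducible and dose dependent, set your own reference range. Severalfold differences between donors, kits and laboratories are normal.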